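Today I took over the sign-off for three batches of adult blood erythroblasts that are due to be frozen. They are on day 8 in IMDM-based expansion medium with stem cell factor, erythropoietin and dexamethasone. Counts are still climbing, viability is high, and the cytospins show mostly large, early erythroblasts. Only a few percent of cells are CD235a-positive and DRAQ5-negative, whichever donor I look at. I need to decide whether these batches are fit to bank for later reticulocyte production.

Low enucleation on day 8 in IMDM makes me stop and check what stage I am looking at. During terminal differentiation, that base can hold cells back even with plasma added, and human plasma-like medium can roughly double the enucleated share. If these cells had spent eight days in differentiation medium, I would compare the two bases with matched supplements before judging any donor.

But they are still in expansion medium. Stem cell factor and dexamethasone are there to keep them dividing and immature, and nobody has induced terminal differentiation yet. They are supposed to have nuclei. The rising counts and early morphology fit that reading, so there is no enucleation shortfall for the base to explain. Nor is there an established benefit from using the plasma-like base for expansion.

I will go ahead with the normal sign-off. I will check the sterility and mycoplasma records, record viable counts and surface markers, and freeze the passing batches by our standard procedure. The enucleated fraction goes on the sheet as the baseline before differentiation.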